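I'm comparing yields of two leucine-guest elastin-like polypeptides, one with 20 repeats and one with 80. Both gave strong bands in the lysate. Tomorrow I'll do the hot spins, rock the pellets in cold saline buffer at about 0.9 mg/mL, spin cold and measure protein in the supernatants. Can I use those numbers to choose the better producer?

Those numbers could wrongly mark the shorter chain as a poor producer. Unlike the longer one, it may stay aggregated when chilled and disappear into the cold pellet.

Minimize its time warm, including at room temperature. Resuspend below 0.4 mg/mL in ice-cold buffer and, crucially, bath sonicate on ice before the cold spin, starting with 30 minutes. Not every lab sees this behavior, so spin a small portion first and examine both fractions on a gel. If product still pellets, add cold buffer and sonicate further before comparing yields.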